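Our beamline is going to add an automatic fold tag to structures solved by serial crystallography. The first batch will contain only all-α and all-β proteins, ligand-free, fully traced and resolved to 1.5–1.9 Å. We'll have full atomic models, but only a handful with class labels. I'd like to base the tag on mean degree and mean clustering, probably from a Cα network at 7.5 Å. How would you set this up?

Build the networks from chemical interactions. At 7.5 Å, the Cα cutoff makes your two classes overlap. Cα networks do separate them in a narrow window around 5.5 Å, but chemical links offer more latitude, which helps when you have too few labels for tuning.

Ignore hydrogens, and join two residues if they are consecutive or have any of these contacts:

- A hydrogen-bond donor and acceptor are within 3.8 Å.
- Side-chain carbons of Ala, Val, Leu, Ile, Met, Phe, Trp, Pro or Tyr are within 5.0 Å.
- Side-chain nitrogen and oxygen atoms of Arg, Lys, His, Asp or Glu are within 6.0 Å.
- Disulfide sulfurs are within 2.2 Å.

The hydrogen-bond distance matters most. Separation holds from 3.4 to 5.0 Å, weakens above 3.8 Å, and fails at 3.2 Å.

Calculate k = 2E/N from E links and N residues. Average 2t/[d(d−1)] over residues to get C, where t counts links among a residue's d neighbours. Tag a protein all-α when C exceeds 0.915 − 0.0564k, and all-β otherwise.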